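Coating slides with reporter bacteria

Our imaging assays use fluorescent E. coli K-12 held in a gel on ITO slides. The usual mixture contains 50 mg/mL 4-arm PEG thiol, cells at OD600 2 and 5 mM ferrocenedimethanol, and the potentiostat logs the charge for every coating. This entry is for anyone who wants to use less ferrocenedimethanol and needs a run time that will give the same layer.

1. Settle the concentration before the time. Running a dilute mixture to the usual charge can leave almost no gel, probably because cells reduce the oxidized mediator, which then carries current again without crosslinking anything.
2. Make a reference at 5 mM and +0.8 V for 60 s. Expect roughly 60 µm.
3. Test 0.5, 1, 2, 3 and 5 mM for 10–120 s with cells present, since even light loadings interfere. Expect 2 mM to be marginal and lower concentrations to fail. That boundary rests on one formulation and runs of up to two minutes.
4. Keep the wait after loading constant, because settling raises cell counts.
5. Take confocal stacks after rinsing. Label about 0.1% of the PEG in a contrasting color so that empty gel shows.
6. Plot thickness and trapped cells against Q = ∫I dt for each concentration. Flat thickness with rising charge calls for more mediator, and extra voltage is unlikely to help.
7. Adjust time only at a concentration comfortably above that flat region, where oxidant supply outpaces its loss.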